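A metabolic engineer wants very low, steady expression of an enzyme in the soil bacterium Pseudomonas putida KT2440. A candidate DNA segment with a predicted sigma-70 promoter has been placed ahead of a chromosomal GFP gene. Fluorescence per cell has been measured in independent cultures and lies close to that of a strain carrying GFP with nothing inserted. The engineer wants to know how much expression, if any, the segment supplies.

Write the insert-free reading as E = B, where B includes autofluorescence and stray transcription. Inserting DNA adds promoter output P, but can also shift background by D through altered read-through, message stability or translation. The intact segment therefore reads I = B + D + P.

The customary subtraction gives I − E = P + D. If D is negative and equal in size to P, a working promoter appears to contribute nothing. Averaging shrinks noise but leaves D, so these two strains cannot resolve P.

We need a construct that retains D while losing P. A single −10 substitution, adenine −11 to thymine, approximates this when length, junctions and regulator sites are preserved. Every promoter facing GFP must be disabled, or some output remains. This mutant reads M ≈ B + D, which gives:

P ≈ I − M.

Measure both in the same host and medium together. Variances of independent means add, so SE(P) = √(SE(I)² + SE(M)²).

A reproducibly positive difference indicates activity even when I equals E. No general size or sign is established for D, but M − E estimates it for this segment.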